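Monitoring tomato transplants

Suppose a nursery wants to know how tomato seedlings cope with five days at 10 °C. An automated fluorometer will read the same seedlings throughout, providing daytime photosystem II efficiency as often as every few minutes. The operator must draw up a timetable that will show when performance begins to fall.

A timetable chosen solely for detail may itself stress plants. In chilled Arabidopsis, saturating-pulse measurements more frequent than hourly are reported to be substantially inhibitory. This finding is preliminary, and its application to tomato is open.

Begin with hourly readings, and simultaneously keep matched seedlings in equal cold and light, free of daytime pulses and dark intervals. Compare growth, predawn Fv/Fm and final ΦPSII. Where monitored seedlings perform worse, try less frequent readings and compare again. Shorten the interval below an hour only when the shorter interval shows no disadvantage.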